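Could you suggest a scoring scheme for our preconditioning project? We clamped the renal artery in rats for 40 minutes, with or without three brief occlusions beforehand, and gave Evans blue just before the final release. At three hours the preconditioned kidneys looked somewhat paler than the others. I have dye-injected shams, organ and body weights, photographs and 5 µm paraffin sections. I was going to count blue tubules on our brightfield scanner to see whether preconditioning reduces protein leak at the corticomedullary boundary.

Base the comparison on an albumin immunostain. Even a navy kidney can give colorless tubules in thin paraffin sections, so both groups could score near zero and hide any protection. Support for this is only qualitative, so compare neighboring stained and unstained slides from your darkest kidney first.

Retrieve antigen, quench endogenous peroxidase and apply rabbit monoclonal anti-albumin (1:1000 in 10% goat serum, overnight, 4 °C). Continue with peroxidase secondary (1:400, 50 minutes), DAB (five minutes) and hematoxylin (one minute). Titrate until shams have just faint vessels and droplets. Since hemoglobin also develops DAB, include injured sections with no primary and with DAB alone.

For each rat and zone, calculate the percentage of tubules with brown lumens or diffuse cytoplasmic staining, ignoring vessels and small reabsorption droplets. See whether this follows gross color and kidney weight as a percentage of body weight.

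Scan the unstained slides too, because blue red cells reveal where blood returned. A paler kidney might simply have reperfused poorly.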